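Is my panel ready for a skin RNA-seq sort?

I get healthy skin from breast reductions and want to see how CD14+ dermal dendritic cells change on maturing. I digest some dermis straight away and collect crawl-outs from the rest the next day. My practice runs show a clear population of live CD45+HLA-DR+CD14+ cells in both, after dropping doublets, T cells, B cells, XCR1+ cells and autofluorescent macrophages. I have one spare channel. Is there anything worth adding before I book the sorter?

**Best answer:** Spend it on CD1c, and collect the CD14+CD1c+ cells on both days.

Your clear population is really two in the digest. One is CD1c+ and dendritic-like, and it crawls out. The other consists of CD1c− macrophages, which have little CCR7 and stay put. Dropping autofluorescent cells doesn't get rid of them. As things stand, you would compare both types with just one and read the difference as maturation. If macrophages contribute half your digest RNA, a dendritic-specific gene will seem to double without changing at all.

Don't be tempted to dump CD1c+ events as cDC2, since that throws away your migrants. The cDC2 are the CD14-negative ones. Run a fluorescence-minus-one tube for each preparation and keep the dim positives, because culture lowers CD1c a little. Do a practice count too, as double positives are scarce.

Not every lab sees this pattern, so test it on your skin. Digest the leftover dermis, where the CD1c− cells should still be, and culture some freshly sorted ones for 24 hours to see whether they gain CD1c.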